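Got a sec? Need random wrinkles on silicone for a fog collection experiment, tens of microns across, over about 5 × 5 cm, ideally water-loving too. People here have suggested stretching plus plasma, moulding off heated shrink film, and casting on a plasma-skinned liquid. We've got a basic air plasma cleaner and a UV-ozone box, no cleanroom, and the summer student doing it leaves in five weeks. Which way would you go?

I'd go with stretching, but use the UV-ozone box to make the skin. An air plasma cleaner usually gives wrinkles a few microns across or smaller, whereas UV-ozone oxidises deeper and gets you into the tens of microns.

Cast Sylgard 184 at 10:1, about 1 mm thick and 10 cm across, and cure for two hours at 70 °C. Stretch it 20 to 30% equally in all directions by clamping it like a drumskin over a smooth jar lid, since pulling one way gives parallel ridges. Check that the rig fits the box first. With the surface about 5 mm from the lamp, try 30, 60 and 90 minutes, then release slowly and evenly. Longer exposure gives wider wrinkles. If it cracks badly, reduce the stretch, and if it stays flat, expose for longer.

Once you have a good piece, take an epoxy mould and cast your samples from that, so they all share the same texture. Treat wettability separately, because oxidised silicone turns hydrophobic again over hours to days. Give each cast about a minute of plasma, cover it immediately with 1% polyvinyl alcohol in water for ten minutes, blow dry and bake at 110 °C for 15 minutes. Check the contact angle before and after fogging. If the coating doesn't last, use fresh plasma at a fixed time before each run.

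Shrink film is my fallback if you have no even wrinkles by the end of week two. It covers large areas easily, but plasma alone makes fine features, so you'd need a thicker stiff coating, and a starting sheet about 15 cm square. I'd skip the liquid route, as getting a transferable skin from a basic cleaner could take all five weeks.

Have the student build the fog rig while the first sheets cure, and save the last two weeks for measurements. Run a flat control with the same surface treatment alongside each sample, or you won't know whether the wrinkles helped.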